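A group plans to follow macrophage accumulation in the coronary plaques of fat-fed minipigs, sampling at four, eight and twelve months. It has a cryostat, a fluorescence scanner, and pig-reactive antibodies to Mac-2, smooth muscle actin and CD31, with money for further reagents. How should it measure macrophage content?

The population being counted may change character over the time course. A test tied to one property loses any members that lack it, so its shortfall can differ between samples. RNA–DNA hybrids counted by enzyme digestion show this pattern: some beside a folded DNA strand survive, probably because the fold is stable, and go uncounted.

The antibody on the shelf invites that error. Mac-2 detects galectin-3, which in mice marks a dwindling share of macrophages as plaques age. If pigs behave likewise, continued accumulation could look like a plateau or decline.

The group should treat Mac-2 as a subset marker and obtain a broader one, such as a CD68 antibody validated in pigs, for the total. It should co-stain three to five sections per animal, count entire plaques, and report the Mac-2-positive fraction separately. Comparing that fraction across ages will show whether pigs share the drift.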